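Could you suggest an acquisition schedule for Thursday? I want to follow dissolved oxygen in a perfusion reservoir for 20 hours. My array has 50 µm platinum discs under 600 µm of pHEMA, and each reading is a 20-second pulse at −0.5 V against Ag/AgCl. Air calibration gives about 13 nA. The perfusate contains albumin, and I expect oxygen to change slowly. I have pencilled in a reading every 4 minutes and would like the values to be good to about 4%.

Each value you record comes from reducing oxygen at the platinum, and doing that repeatedly can change the sensor. Under thick pHEMA, frequent pulses can increase the current magnitude even at constant oxygen. Giving oxygen time to diffuse back does not ensure stability, so plan around the total number of pulses.

Provisionally allow a gain of k = 0.1% per pulse. Your 300 readings would add about 30%, which would look like rising oxygen. Here is what I would do.

1. Default to hourly readings, which should cost about 2%. Your gel needs nearly 40 minutes to register 90% of a change, so you lose little detail. Events lasting minutes would require a faster membrane.

2. If you want more points, keep the interval at least kT/E, where T is the duration and E is the acceptable percentage drift. For you, 0.1 × 1,200 / 4 gives 30 minutes.

3. Check k beforehand, since it rests on little evidence from one design. Hold at least three sensors on the candidate schedule and three others on the hourly schedule for 20 hours, in protein-free buffer at fixed oxygen and temperature. Average each pulse's last 5 seconds and regress the magnitude against minutes. Then k = 100 × slope × interval / initial magnitude. Agreement between groups supports counting pulses.

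4. Lengthen the interval if the gain or spread is too large. Heavily pulsed sensors drift apart, so a common correction will serve you poorly.

5. Take air-saturated readings before and after the perfusion. An increase points to pulsing, and a decrease points to fouling.

Albumin may cost you around a fifth of your sensitivity in a day, enough to break your 4% target and hide a pulsing gain. Assess that separately, with hourly readings in perfusate alongside a buffer control.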